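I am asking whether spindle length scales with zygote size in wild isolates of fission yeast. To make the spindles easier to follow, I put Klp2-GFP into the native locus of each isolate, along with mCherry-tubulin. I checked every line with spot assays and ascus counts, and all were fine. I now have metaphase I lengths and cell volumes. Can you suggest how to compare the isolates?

Your spindle label is itself a motor that regulates spindle length. Expect Klp2-GFP to lengthen metaphase I spindles, as partial Klp2 loss would. Ascus counts miss this because abnormal spindles often finish dividing.

Before fitting slopes, film each isolate beside its tubulin-only counterpart in three settings: rich-medium mitosis, mitosis on mating medium and meiosis I. This separates medium effects from division effects. Compare length, duration, speed and delayed bipolarity phase by phase. Wherever the tag shifts metaphase, fit your scaling relationship using the tubulin-only lines, since the bias may differ among isolates.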